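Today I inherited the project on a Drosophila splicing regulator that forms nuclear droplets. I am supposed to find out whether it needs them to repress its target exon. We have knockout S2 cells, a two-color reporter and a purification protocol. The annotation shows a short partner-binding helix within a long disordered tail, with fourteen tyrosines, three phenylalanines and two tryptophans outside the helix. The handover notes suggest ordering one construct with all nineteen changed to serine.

Those nineteen residues are three different types, and the five rarer ones may have jobs unrelated to droplets. TDP43 is my warning here, since its flanking tryptophans support splicing although it condenses without them, and keeping its helix does not make up for losing them. If the proposed construct failed, I could not say why.

I will start by changing only the fourteen tyrosines to serine, and add further substitutions only if droplets persist. Phenylalanine is the type to change in TDP43, but I cannot assume that carries over. I will also make separate phenylalanine and tryptophan mutants. If either condenses but represses poorly, those residues probably do something else.

I need to compare droplets at equal nuclear concentrations and confirm with purified full-length protein, with and without RNA. Then I will plot each cell's ratio of skipping signal to constitutive signal against protein level, alongside wild type and deletions of the tail and RNA-binding domain. Endogenous exons come last. A dispersed mutant that still represses would argue against needing droplets, while a dead one would leave the question open.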